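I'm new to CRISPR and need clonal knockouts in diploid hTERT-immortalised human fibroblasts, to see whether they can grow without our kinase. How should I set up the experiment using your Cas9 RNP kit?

I'd edit a pool first and follow it while cloning, because failing to get clones won't by itself show that the kinase is essential.

Choose three guides in shared exons early in the kinase domain, and use each separately, alongside a control cutting a neutral site such as AAVS1. Check amounts against the kit instructions, but a typical 20 µl electroporation uses 100,000 to 200,000 cells with 40 pmol Cas9 and 100 pmol sgRNA, premixed for 15 minutes at room temperature.

Sequence the target on days 3, 7, 14 and 21, analysing Sanger traces with ICE or TIDE. Aim for over 70% editing initially. Stable frameshift frequencies suggest the kinase is dispensable, while their loss suggests a growth cost.

Around day 3, seed single cells from the best two guides into two or three 96-well plates each, plus control plates. Fibroblasts clone poorly, so use 50% filtered conditioned medium and low oxygen if available. Allow three to four weeks and keep the slow colonies, which may be your knockouts. Confirm disruption of both alleles and protein loss, then compare growth in at least three knockout and three control clones.

Before calling the kinase dispensable, compare these clones with the parent by genome sequencing or SNP array. Editing can cause, or possibly select for, extensive loss of heterozygosity that target PCR misses. If every knockout has it, you've only shown growth in that altered background.

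In that case, or if survivors all retain a wild-type or in-frame allele, repeat in cells carrying an inducible, guide-resistant cDNA, confirm that heterozygosity is retained, then switch the cDNA off to test dependence directly.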